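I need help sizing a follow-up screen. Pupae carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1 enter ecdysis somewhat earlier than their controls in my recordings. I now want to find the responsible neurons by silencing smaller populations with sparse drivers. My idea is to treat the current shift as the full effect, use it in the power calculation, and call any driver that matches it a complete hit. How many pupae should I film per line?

Remeasure your benchmark before sizing anything around it. CCAP-Gal80 does not fully block MIP-Gal4 in the ecdysis-initiating cells of abdominal neuromeres 1–4. Your shift could thus combine acceleration from the targets with delay from those cells, making a partial hit look complete. That delay is plausible but has not been quantified.

1. Substitute Burs-Gal80 or Pburs-Gal80. The same cells express both bursicon genes, and these lines block your driver there more completely.

2. Verify this in pupae, as the evidence comes from larval reporter images. With MIP-Gal4 driving mCD8-GFP, look segment by segment for CCAP-positive, GFP-negative cells and for GFP retained in the targets.

3. Retime the switch beside your original genotype, parental controls and a cross without Gal80. Expect the bursicon lines to leave neuromeres 8–9 unprotected, which could also alter the benchmark.

4. Choose the smallest portion of the validated shift worth detecting, d. With standard deviation s, start from n = 16s²/d² pupae per group for about 80% power at a two-sided 5% level, and increase it to allow for multiple comparisons.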